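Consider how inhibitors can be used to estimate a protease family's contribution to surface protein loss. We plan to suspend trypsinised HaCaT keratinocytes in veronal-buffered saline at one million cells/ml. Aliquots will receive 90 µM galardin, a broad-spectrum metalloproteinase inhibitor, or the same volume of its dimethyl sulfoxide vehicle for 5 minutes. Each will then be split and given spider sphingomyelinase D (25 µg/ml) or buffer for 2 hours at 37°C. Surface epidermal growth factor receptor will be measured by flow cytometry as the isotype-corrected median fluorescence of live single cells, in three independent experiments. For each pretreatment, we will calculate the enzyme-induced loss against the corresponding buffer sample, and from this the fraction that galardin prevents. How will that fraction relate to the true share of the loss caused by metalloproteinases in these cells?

Dimethyl sulfoxide can alter membranes and enzyme activity, which matters when the stimulus acts on a membrane lipid. However, both pretreatments contain the same amount, and each has its own buffer baseline. Solvent effects therefore cannot be credited to galardin, and changes in basal shedding are accounted for. To distort the fraction, the solvent would have to change the balance between routes of receptor loss. Typical stocks of 10–25 mM would give roughly 0.4–0.9% solvent, at which a large shift is unlikely.

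Galardin could also act on the stimulus, since it is a metal-binding hydroxamate and sphingomyelinase D requires magnesium. Its potency, though, comes from fitting a zinc protease's active site, and hydroxamates bind magnesium weakly at neutral pH. At 90 µM it should not appreciably deplete magnesium, while being far above the concentrations needed to inhibit the main sheddases. Their active sites face the medium, so five minutes is adequate with the inhibitor left in.

Trypsin may remove some receptor and stimulate the cells, and receptor can subsequently disappear by internalisation as well as cleavage. Detachment is common to all samples, so it mainly changes the starting signal. Internalisation independent of metalloproteinases correctly remains in the unprotected portion. Any driven by metalloproteinase-released receptor ligands will be blocked by galardin, but that is still loss caused by metalloproteinases.

The prevented fraction should therefore approximate the true metalloproteinase-dependent share under these conditions, with no large systematic bias expected. For example, losses of 60% with vehicle and 15% with galardin would indicate a share of about 75%. Attributing that share specifically to direct cleavage of the receptor would additionally require measuring its ectodomain in the supernatant.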